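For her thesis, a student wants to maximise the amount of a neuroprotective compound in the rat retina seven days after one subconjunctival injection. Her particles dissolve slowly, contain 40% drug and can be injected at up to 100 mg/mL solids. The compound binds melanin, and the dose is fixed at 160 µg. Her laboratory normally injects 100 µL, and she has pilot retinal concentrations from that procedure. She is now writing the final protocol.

Question 1. What volume should she choose, and why?

She should choose the smallest she can give reproducibly. Although 100 µL covers more sclera, it may also lose more drug through conjunctival blood vessels and lymphatics. A tight deposit of the same dose can produce several times the retinal concentration.

The lower bound is dose/(drug fraction × maximum injectable solids concentration), or 160 µg/(0.40 × 100 µg/µL) = 4 µL. She must measure the drug actually expelled, as dead space and settling matter at this scale. The deposit belongs posteriorly, whereas a corneal target would call for an anterior site. Any reflux should be documented.

Question 2. How can she test whether the change helps?

She should give one group 4 µL and another 100 µL, adding only saline so that both receive equal drug and excipient masses. A tentative forecast is 3 to 20 times more retinal drug with 4 µL.

Group size for 80% power at two-sided 5% significance is approximately 1 + 16(s/ln R)², where s is the standard deviation of her natural-log pilot values and R is the ratio to detect. Supposing s = 0.6 and R = 3, she needs six rats per group.

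The quantification limit must accommodate the 100 µL group, and active metabolites should be included. Melanin binding means using pigmented rats and analysing retina apart from choroid and pigment epithelium, where concentrations may be ten times greater.

Question 3. Would a higher level at 4 µL prove slower clearance?

It would not, because large blebs may also leak. She should measure drug left at the injection site at additional early and late times. An immediate shortage suggests reflux or underdosing, while a sharper decline suggests faster removal.

Existing evidence is limited and identifies neither the mechanism nor a best volume. She should expect lower concentrations in bigger eyes, and test afresh for solutions, early peaks, polymer-controlled release or different routes.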